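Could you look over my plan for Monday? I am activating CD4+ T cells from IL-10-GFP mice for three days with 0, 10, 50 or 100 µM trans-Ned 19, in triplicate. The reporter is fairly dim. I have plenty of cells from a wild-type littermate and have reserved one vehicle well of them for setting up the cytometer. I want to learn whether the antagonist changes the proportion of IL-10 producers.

The essential change is to give the wild-type cells all four treatments. Cells loaded with trans-Ned 19 can look greener even when the UV laser is off, so gating on your single vehicle well could manufacture a convincing dose response. Dim reporters are especially vulnerable.

1. On Monday, plate wild-type cells at 0, 10, 50 and 100 µM beside the reporters, and activate them identically.
2. Include a far-red division dye. Expect division to slow around 50 µM and stop around 100 µM, which makes those conditions biologically different.
3. On Thursday, wash and acquire everything alike. Leave UV off and inspect every other detector for drug signal.
4. Draw a GFP threshold at the 99.5th percentile of each wild-type condition. Score the 10 µM reporters against the 10 µM threshold, and so on.
5. Save supernatants so that an IL-10 ELISA can test any remaining increase.

The evidence for this background is limited to one laboratory. Your wild-type series will show its size on your cytometer, and if nothing shifts, a shared threshold is fine.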